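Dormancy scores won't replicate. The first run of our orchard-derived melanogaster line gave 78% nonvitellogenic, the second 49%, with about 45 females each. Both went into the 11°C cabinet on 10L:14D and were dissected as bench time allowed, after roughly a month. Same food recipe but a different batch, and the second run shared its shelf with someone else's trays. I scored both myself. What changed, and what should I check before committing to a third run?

My best bet is uncontrolled timing. Arrest at 11°C is temporary: yolk often appears early, is rarest near three weeks, then returns despite the cold. Around a month, a later dissection can therefore lower the score, as can extra hours of warmth between eclosion and chilling. Next come warming or shading from the neighbouring trays, then the food batch. The gap is larger than sampling alone comfortably explains, though females sharing vials aren't independent.

Check your notes for collection ages and dissection dates, and see whether later dissections had more yolk. Log temperature for several days in a water vial on that shelf, with and without trays, and confirm the nights are dark.

For run three, chill virgins within six hours of eclosion and dissect at exactly 21 days. Your line's timing may differ, so add 14, 28 and 42 days if you can. Use one food batch and at least five vials of 15 per time point, rotate their positions, and score blind against a written cutoff, such as no yolk at stage 8 or beyond.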